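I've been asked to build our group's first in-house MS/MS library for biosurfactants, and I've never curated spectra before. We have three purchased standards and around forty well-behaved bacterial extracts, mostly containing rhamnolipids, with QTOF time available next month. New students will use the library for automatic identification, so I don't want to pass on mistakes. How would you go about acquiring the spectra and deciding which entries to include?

Build a small, manually reviewed library, with the standards as anchors and extract spectra clearly labelled as putative.

1. Run the standards first, since purchased rhamnolipids are often mixtures. Use a C18 water and acetonitrile gradient with 5 mM ammonium acetate, plus extraction blanks and a pooled control every ten injections.
2. Survey the extracts by data-dependent MS/MS, then target the best source of each congener. Use a roughly 1 Da isolation window and separate spectra at 10, 20 and 40 eV. Prioritise negative mode, storing positive adducts separately.
3. Accept spectra free of detector saturation, with precursors within about 5 ppm, sensible isotope patterns, diagnostic fatty acid fragments and agreement across three injections.
4. Reject mixed spectra, blank features and ions made in the source. Enter mono and di partners only when each has its own peak, with di normally earlier. If they coelute exactly, don't assume the heavier is the parent. Di can lose rhamnose, but in positive mode mono can apparently gain one, giving a weak di ion with convincing mass and MS/MS. Decide from the standards' retention, and see whether pure mono gives that ion on your QTOF.
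5. Name only what the evidence supports. Chain-order isomers often coelute, and these spectra won't establish double-bond position or stereochemistry.
6. Record adduct, energy, retention time, raw file and confidence level. MZmine can export an MSP library, which a colleague should review before you version it.

Hold back about eight extracts to test automatic matching, starting with a cosine score of 0.8, several matching fragments and a retention window narrow enough to separate mono from di. Put the confidence level in each entry's name, because that is often all students will see.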